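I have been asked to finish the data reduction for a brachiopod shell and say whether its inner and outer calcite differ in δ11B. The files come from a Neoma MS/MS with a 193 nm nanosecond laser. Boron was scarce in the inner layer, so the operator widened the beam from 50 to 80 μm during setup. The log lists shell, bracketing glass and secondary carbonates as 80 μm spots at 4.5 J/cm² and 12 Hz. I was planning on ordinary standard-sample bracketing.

Carbonate δ11B from this kind of system tends to read high when the sample beam is wider than the beam on the glass, although older instruments showed a fall. That happens when someone opens the aperture for a weak sample and leaves the standard at its old size. Here the log puts everything at 80 μm, with the same fluence, repetition rate and mode. The widening applied to the glass too, so there is no mismatch, and ordinary bracketing is right.

It does not matter if the calcite drilled faster than the glass. Equal diameters are what I want, and I have no reason to adjust for ablated mass or request a rerun.

I will subtract the gas blanks, divide each shell 11B/10B ratio by the mean of its neighbouring glass ratios, and convert to δ11B using the glass's accepted value. As in any session, I will confirm that the secondary carbonates agree with their accepted values within combined uncertainty. Then I will average each layer and report the difference with its uncertainty.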